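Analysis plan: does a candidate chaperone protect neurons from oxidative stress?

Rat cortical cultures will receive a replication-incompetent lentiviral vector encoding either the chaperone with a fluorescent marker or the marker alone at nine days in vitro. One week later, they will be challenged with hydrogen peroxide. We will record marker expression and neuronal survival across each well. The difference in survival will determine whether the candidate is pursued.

The obvious design adds vector alone and compares survival. However, hyaluronan-rich matrix around maturing neurons appears to impede delivery, and untransduced neurons would dilute any protection, risking rejection of a useful candidate.

Both arms will therefore receive freshly prepared hyaluronidase at a final 30 U/mL together with the vector, with no medium change for at least 48 hours. This should broaden expression without detectably raising baseline death. Because support is preliminary, sister wells lacking enzyme will verify coverage, viability and peroxide sensitivity. If sensitivity shifts, we will use 10 U/mL or omit the enzyme.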